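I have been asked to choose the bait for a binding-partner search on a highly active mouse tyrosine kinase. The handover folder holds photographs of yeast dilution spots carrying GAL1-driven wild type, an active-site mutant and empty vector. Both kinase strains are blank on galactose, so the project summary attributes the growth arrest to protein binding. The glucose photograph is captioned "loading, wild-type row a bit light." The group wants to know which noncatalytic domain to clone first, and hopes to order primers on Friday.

GAL1 still makes a little protein on glucose, and a few kinase molecules can phosphorylate many targets. So I have photographs of two doses, and that light row may be the real result. The blank galactose rows cannot justify a binding search, because induction raises expression by orders of magnitude, and even a trace of activity in the mutant might then stop growth.

Before choosing a domain, I need to settle whether catalysis matters.

First, I will transform afresh and note whether wild-type colonies are few or small. Plates and precultures will stay on selective glucose, since raffinose would lift repression and could enrich suppressors.

Next, I will bring several independent transformants to an OD600 of 1.0. Matched densities and agreement between transformants must vouch for loading, as the glucose plate cannot. I will spot 4 µL of fivefold dilutions of all three strains on selective plates with each sugar, and leave them at 30°C for three to five days.

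Then I will read glucose first, against its own vector row. A gap of k steps means roughly a 5^k-fold difference. If the mutant grows and the wild type lags again, the inhibition appears to need catalysis, whatever galactose shows. If both grow normally, I turn to galactose, where two blank rows would be inconclusive and call for a titratable promoter. If both fail on glucose, I need fewer plasmid copies or a weaker promoter.

I will also blot for the mutant after a short induction and add a second active-site substitution. Recovery on galactose at similar protein levels would point to leftover activity. This check matters because the explanation is inferred from a narrow set of other enzymes, and an abundant mutant protein could be harmful in itself.

The primers can wait. If the light row repeats, I will recommend looking for substrates first.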